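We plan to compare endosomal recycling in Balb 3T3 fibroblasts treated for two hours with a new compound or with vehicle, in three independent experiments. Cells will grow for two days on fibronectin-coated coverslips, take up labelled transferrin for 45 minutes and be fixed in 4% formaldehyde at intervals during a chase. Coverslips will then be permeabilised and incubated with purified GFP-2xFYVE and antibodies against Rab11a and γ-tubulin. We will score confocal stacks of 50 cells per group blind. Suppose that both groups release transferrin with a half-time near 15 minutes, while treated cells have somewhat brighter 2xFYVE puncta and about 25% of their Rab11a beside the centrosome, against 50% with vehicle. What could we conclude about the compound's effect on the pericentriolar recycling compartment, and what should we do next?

It is tempting to say that the compound disperses the pericentriolar recycling compartment without affecting recycling. But what we would have measured is a halving of the share of Rab11a near the centrosome, and Rab11a cycles on and off membranes. The compartment could have scattered, or it could still be there with less Rab11a on it.

Does the unchanged transferrin half-time decide between those? It doesn't, because a dispersed compartment can recycle well, and fast recycling from early endosomes could mask a modest defect. Brighter 2xFYVE puncta don't decide it either. They suggest more accessible PI3P per punctum, or larger early endosomes, and do not show that recycling membranes have acquired PI3P.

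We needn't worry that the probe disturbed trafficking, since we add it after fixation. Blind scoring limits bias, and γ-tubulin locates the centrosome independently of Rab11a. Cell rounding or microtubule disruption could move the compartment, but those would be explanations for dispersal, which we have yet to establish.

Fortunately, we already have an independent marker. After 45 minutes of loading, transferrin should fill the recycling compartment, and early in the chase it should remain there as peripheral endosomes empty. If it still clusters beside the centrosome in treated cells, the compartment is in place but depleted of Rab11a. If it scatters along with Rab11a, the membranes have probably moved.

For now, we should conclude that the compound redistributes Rab11a with no evident change in bulk transferrin release. Next we should measure pericentrosomal transferrin and its overlap with Rab11a in the existing early-chase stacks, using the same region size throughout and treating the three experiments as our replicates. We can be fairly confident of that limited conclusion if it holds in all three. Dispersal seems somewhat the likelier explanation, but we should let the transferrin images settle it.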